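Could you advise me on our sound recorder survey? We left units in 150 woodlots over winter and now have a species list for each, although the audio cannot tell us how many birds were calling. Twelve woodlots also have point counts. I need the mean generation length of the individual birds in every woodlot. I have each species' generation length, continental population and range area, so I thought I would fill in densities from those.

How common a bird is locally can be almost unrelated to its generation length, so leaving abundance out often costs little. Continental population divided by range area says little about one woodlot and can hand most of the weight to the wrong species.

Take the plain average of log generation length over each recorder's list. Evidence for recorder lists is thin, so calculate your density version on the same species too, and regress both on the count-weighted means from your twelve woodlots. Keep the plain average unless R² and slope favor yours.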